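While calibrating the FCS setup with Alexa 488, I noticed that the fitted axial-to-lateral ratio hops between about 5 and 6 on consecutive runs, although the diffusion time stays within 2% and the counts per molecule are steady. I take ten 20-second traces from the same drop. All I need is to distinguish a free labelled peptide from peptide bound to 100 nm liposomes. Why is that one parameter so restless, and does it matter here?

The axial ratio is the least well constrained parameter in the fit, and hopping between 5 and 6 is normal and harmless here. Molecules mostly leave the focus sideways, so the axial dimension affects only the faint tail of the correlation curve, where a little noise shifts the fitted value considerably. Your steady diffusion time and counts per molecule show that the setup is stable.

I would proceed as follows:

1. Fit the ten dye traces globally, or fit their average, and fix the ratio at that value, probably about 5.5, for the session.
2. Measure peptide alone and fix its diffusion time.
3. Fit the mixtures with two components. A 100 nm liposome diffuses at about 4 to 5 µm²/s, compared with roughly 150 to 300 µm²/s for a small peptide. That separation of at least thirtyfold dwarfs the percent or so that the ratio contributes.

Record liposome samples for longer, around 60 seconds per trace, to sample enough slow transits. If you later want bound fractions, remember that species contribute according to brightness squared, so liposomes carrying several peptides will be overrepresented unless you correct for it.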